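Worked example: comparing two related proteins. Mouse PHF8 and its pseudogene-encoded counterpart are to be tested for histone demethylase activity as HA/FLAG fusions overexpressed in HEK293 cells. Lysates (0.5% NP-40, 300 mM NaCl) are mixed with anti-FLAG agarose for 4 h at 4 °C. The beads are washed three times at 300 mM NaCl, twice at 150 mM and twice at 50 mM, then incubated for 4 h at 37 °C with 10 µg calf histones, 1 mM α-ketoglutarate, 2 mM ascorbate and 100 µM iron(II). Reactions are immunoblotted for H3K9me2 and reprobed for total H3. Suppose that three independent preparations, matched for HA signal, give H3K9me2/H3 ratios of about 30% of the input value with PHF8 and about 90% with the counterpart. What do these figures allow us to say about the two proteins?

We have lost about 70% of the H3K9me2 signal with PHF8 and about 10% with its counterpart, so let us ask what else could produce that gap. The incubation itself, or an enzyme sticking to the beads, could lower the signal. But the counterpart has the same tags, cell background, washes and four hours at 37 °C, so it limits any shared background to roughly 10%. Normalizing to H3 also accounts for general histone loss.

Could PHF8 selectively bring along another demethylase or a tail-clipping protease? We cannot strictly exclude that, but the passenger would have to survive seven washes and remove most of the mark in three preparations. PHF8 is itself an iron- and α-ketoglutarate-dependent H3K9me2 demethylase, present in excess with its cofactors, so it is much the likelier cause. A catalytic mutant would make the attribution formal.

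We can therefore say that PHF8 demethylates H3K9me2 in this assay, while a matched amount of the counterpart has little or no detectable activity. We should not call its 10% drop residual activity without a mock-bead comparison, or turn these endpoints into a sevenfold rate difference. The result also leaves open whether the counterpart acts on other marks or under other conditions.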